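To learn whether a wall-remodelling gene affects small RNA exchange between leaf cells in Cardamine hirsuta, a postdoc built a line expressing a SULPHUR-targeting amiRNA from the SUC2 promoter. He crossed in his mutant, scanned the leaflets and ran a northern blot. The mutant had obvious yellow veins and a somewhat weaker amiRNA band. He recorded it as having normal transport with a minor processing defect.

Neither half of that entry is secure. Yellow veins can be supplied by the phloem, which the RNA enters mainly through primary plasmodesmata. They say little about the secondary channels that form across existing walls. A weaker band, meanwhile, can accompany a real transport defect.

I would move production to the epidermis with ATML1, select a pale but fertile single-locus line, and cross the mutation into it. Bleaching then depends on secondary channels leading into mesophyll. He should look for partial regreening, scored as yellow area over total area, and check that epidermal target mRNA and AGO1 loading match the parent's.

To interpret the weak band, he should quantify amiRNA in mesophyll and epidermis and divide the first by the second. A value lower than the parent's points towards impaired movement. Hemizygous reporter plants provide a useful low-dose control.

This approach rests on limited Arabidopsis evidence. In Cardamine, he must first confirm that the promoter is epidermis-specific and that mesophyll P19 reduces bleaching while binding-defective P19 does not.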